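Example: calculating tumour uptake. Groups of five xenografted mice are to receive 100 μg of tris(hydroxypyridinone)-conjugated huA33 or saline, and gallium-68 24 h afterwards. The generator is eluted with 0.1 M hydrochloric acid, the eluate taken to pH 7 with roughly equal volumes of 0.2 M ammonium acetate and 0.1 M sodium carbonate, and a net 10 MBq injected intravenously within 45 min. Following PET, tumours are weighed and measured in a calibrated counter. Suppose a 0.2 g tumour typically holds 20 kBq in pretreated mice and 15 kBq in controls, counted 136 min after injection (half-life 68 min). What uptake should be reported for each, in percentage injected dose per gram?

Two half-lives have elapsed, so the counts are multiplied by four, giving 80 and 60 kBq at injection. These are 0.8% and 0.6% of the 10 MBq dose, or 4% and 3% per gram for a 0.2 g tumour.

Gallium can hydrolyse at neutral pH, and acetate protects it only weakly. That could affect how much reaches the tumour or binds the chelator, but it cannot invalidate this calculation. The counter detects gallium-68 in any chemical form, the net injected activity is known, and both groups receive the same preparation.

The figures stand: report **4% injected dose per gram for pretreated mice and 3% for controls**.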